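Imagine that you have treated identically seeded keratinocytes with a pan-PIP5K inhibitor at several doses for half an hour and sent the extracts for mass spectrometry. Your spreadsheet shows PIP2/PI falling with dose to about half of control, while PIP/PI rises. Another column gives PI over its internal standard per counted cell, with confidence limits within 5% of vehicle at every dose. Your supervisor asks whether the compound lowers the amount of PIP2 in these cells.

Dividing by PI gives you a faithful measure of abundance whenever the treatment leaves PI per cell alone. That condition can fail. After two days of combined PIP5Kα and PIP5Kγ knockdown, for example, viable cells can contain less PI, which hides PIP2 loss and makes PIP seem to pile up.

Now look at the PI column in your spreadsheet. It stays within 5% of vehicle throughout, so that problem is absent. The fold change in PIP2 per cell is the fold change in the ratio multiplied by the fold change in PI. Multiply one half by anything from 0.95 to 1.05, and you still have about one half.

Go ahead with the ordinary analysis, then. Express each PIP2/PI value relative to its own experiment's vehicle control, plot it against dose with confidence intervals, and do the same for PIP/PI. Keep PI as the denominator, because it generally corrects for input more precisely than protein does. You can tell your supervisor that the compound lowers PIP2 and that PIP really accumulates.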